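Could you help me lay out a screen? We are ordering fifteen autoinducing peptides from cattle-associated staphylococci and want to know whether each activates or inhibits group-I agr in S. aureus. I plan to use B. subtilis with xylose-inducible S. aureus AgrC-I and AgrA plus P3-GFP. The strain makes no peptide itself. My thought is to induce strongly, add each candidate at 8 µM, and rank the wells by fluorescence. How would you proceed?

The main change is to test all fifteen against cognate AIP-I as well as alone. Most native inhibitors won't activate your strain, but some do, including AIP-III at high concentration, and your ranking would call them agonists.

Start by measuring cells without xylose, with xylose, and with xylose plus AIP-I. At 1% xylose, expect AIP-I to only about double the signal, over a high background that comes mainly from basal AgrA activity. If that is your situation, try less xylose first. Recheck known inhibitors afterwards, since most become weaker at 0.1% in B. subtilis carrying the entire S. aureus agr operon.

Next, make sure known inhibitors lower the AIP-I response in your receiver. This needs checking because AIP-III fails to inhibit that AIP-producing, whole-operon strain.

Once competition works, run the paired wells at a fixed AIP-I dose. Keep anything that reduces the AIP-I signal as an inhibitor candidate, however it behaves alone. Finally, put your best inhibitors and all apparent activators through a group-I S. aureus reporter, and assign the final labels from that.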